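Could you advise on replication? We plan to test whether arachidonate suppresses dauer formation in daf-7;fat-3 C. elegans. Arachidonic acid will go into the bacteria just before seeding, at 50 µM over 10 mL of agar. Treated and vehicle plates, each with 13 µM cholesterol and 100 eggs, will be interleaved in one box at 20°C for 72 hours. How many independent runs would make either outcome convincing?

Most people would worry first about temperature differences between groups, but interleaving the plates in one box takes care of that.

I am more concerned that every run relies on the same route from outside an organism to its interior. A barrier on that route weakens the effect each time, so repetition only makes the underestimate more precise. In protein analysis, brief acid treatment of Staphylococcus aureus yields far fewer identified peptides than beating it with beads, possibly because its wall resists opening.

Your obstacle may be the worm's membranes. You could spend a month collecting consistently high dauer counts and confidently reject a lipid that matters.

Change the reagent before fixing the schedule. In this assay, 50 µM methyl arachidonate reduces dauers and the free acid doesn't, probably because the ester is more permeable. A negative with the acid, and probably with its salt, therefore can't exclude the lipid.

Mix 5 µL of 100 mM methyl ester in ethanol into each plate's bacteria, matching the ethanol in controls. Include 90 nM Δ7-dafachronic acid to confirm that the arrest can be rescued. I would pilot on three separate days, then use the variation between days to size the experiment for a partial rescue. Reserve extra plates so that, if the result is negative, you can measure arachidonate or its products in washed worms.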